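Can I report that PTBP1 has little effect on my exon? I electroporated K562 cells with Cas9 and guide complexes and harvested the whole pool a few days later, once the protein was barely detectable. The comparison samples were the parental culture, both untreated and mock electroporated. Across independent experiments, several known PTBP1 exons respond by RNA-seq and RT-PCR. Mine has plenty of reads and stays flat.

Yes, provided that your estimate is precise. A null like this becomes doubtful when the control is a selected clone, which may express far less protein than the line it came from and so reveal only very sensitive targets. Your reference is the parental culture itself, so you have already tested the normal dose. There are no control clones to screen.

Go ahead with the standard calculation. For each sample, divide inclusion reads by inclusion plus skipping reads, using the mean of the two inclusion junctions. Subtract the mock value from the edited value within each experiment, and report the mean difference with its confidence interval. Check that the interval excludes any change you would consider meaningful, and show the known targets and the blot alongside it.

Those targets demonstrate that the depletion worked, and the short experiment avoids the adaptation that can accompany long selection. You can write, "Acute loss of PTBP1 had little effect on inclusion of this exon in K562 cells under these conditions."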